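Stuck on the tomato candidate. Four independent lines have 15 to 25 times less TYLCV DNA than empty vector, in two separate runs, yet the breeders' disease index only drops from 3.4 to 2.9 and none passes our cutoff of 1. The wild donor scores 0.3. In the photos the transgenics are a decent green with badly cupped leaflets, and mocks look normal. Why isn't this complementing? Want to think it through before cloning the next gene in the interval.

It probably is complementing, for part of the phenotype. A 15 to 25 fold drop in viral DNA across four lines and two runs is good evidence of resistance. Your photos suggest that yellowing is relieved while cupping persists, and an index that combines them can stay high on cupping alone. Cupping may simply need less virus than yellowing does, though that is unproven. Normal mocks argue against the construct simply deforming leaves.

I'd hold off cloning. Read the index's scoring rules, then have someone rescore the photos blind for yellowing and cupping separately. Test each against empty vector by Mann-Whitney, correcting for multiple comparisons, and report both alongside the original index and viral load. If yellowing is reduced, call it resistance with incomplete protection, and name yellowing in advance as the next run's main symptom. If you agroinoculated, confirm with whiteflies or bombardment, in case the gene merely obstructs bacterial delivery.

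The likeliest reason for the remaining gap is that the wild donor has additional loci, making a cutoff of 1 unrealistic for one gene. Alternatively, the transgene may suppress virus too weakly or too late to protect developing leaves. To distinguish these, compare transgenics, empty vector, donor and a line carrying just the interval, using about ten plants each. Score both symptoms and measure viral DNA and candidate expression in young leaves at two, four and six weeks.

If the interval line also cups, look elsewhere in the donor genome. If it stays flat with higher expression and less virus, try homozygotes or a native genomic construct. If it stays flat at similar expression and viral load, a second linked gene becomes worth cloning. First check your recombinants for green but cupped plants, which could narrow the search.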